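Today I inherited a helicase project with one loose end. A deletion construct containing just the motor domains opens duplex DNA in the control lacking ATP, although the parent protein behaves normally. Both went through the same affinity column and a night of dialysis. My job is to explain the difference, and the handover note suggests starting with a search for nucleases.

I only know that nobody added ATP. The motor fragment might have kept nucleotide that its parent shed during identical handling. Support for this is sparse, but checking is cheap. I will compare their A260/A280 ratios, expecting roughly 0.6 if clean and nearer 1 if loaded. Next I will keep dialyzing until the fragment plateaus around 0.6, then test equal amounts of old and new material with and without ATP. If activity vanishes and ATP rescues it, I will favor carryover. Nucleases and passive melting come next if activity survives.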